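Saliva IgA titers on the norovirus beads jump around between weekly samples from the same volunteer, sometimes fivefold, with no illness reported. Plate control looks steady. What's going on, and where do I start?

The likeliest cause is variation in the saliva itself. IgA concentration falls as flow rises and changes with time of day, so severalfold swings can occur in a healthy person. Your steady plate control suggests the assay is fine, but it says nothing about collection.

Start by measuring total IgA in the samples you have, and express each result as norovirus IgA divided by total IgA. Rerun one volunteer's whole series on a single plate, in duplicate at two or three dilutions, such as 1:4, 1:16 and 1:64. Total IgA will need a much higher dilution, usually in the thousands. If the ratio is steady, you have your answer. Your existing data offer an even quicker clue, because unrelated antigens rising and falling together point to the sample.

Next most likely is handling or matrix interference. Mucus traps beads and makes pipetting uneven, while warm storage and repeated thawing degrade IgA. Poor duplicates, low bead counts, or dilutions that disagree after correction would point this way. Spin thawed samples at about 10,000 g for ten minutes, use the supernatant, and dilute further if signal allows. Include a BSA-coupled bead to reveal nonspecific binding, and flag pink samples, since bleeding gums add serum antibody.

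A real response is also possible, as norovirus infection is often asymptomatic. Suspect it when the normalized value rises about fourfold, favors one genotype or related ones, and stays up for several weekly samples. A single spike that vanishes the next week is unlikely to be infection. Paired sera or stool PCR can help confirm it.

For future collections, use passive drool at the same time of day, at least an hour after eating, drinking or brushing teeth. Record the volume and collection time, keep it on ice, and freeze aliquots at −80°C. If normalized IgA remains too noisy, try IgG in oral fluid from a gum-line swab, which tracks serum and often identifies infections more clearly.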